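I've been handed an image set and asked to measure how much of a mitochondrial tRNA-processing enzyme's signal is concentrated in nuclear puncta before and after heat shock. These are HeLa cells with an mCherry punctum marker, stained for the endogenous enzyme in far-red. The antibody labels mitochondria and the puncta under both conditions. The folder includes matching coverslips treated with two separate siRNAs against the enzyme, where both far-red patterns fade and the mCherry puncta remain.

Do I need any more bench work first? I would if the puncta were unstained and we wanted to call the enzyme absent. Good mitochondrial labelling would not establish that the antibody works inside a nuclear body, and I would have to try it on puncta holding a fluorescent version of the enzyme, probably stripped of its import signal.

Here, though, the puncta stain under both conditions, and that signal falls with either siRNA while the structures persist. The antibody is already detecting its own target in the place I care about. A fusion construct is unnecessary, so I'll get on with the measurement.

I'll segment puncta on mCherry and draw a nearby nucleoplasmic region for each, avoiding mitochondria above or below the nucleus. After checking for saturation and matched acquisition settings, I'll subtract background and divide punctum far-red intensity by the nucleoplasmic value. Then I'll average within cells, summarise by independent experiment and compare heated with unheated samples. The knockdown images will go in the figure as the specificity control.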